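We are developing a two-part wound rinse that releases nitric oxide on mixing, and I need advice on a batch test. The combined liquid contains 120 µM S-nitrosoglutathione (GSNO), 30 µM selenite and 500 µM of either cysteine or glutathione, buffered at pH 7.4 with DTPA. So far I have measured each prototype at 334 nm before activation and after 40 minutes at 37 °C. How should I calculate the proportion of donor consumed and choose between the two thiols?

A test based on that 40-minute reading could reject batches that work perfectly. When thiol meets selenite at around 10 µM or above, absorbance can drop as GSNO is consumed and then climb to a plateau as other products appear. With cysteine, consumption may take only five minutes, yet the plateau can suggest that half the donor remains. A reference reading at 500 nm will not remove this signal.

Build the test around the whole curve.

1. For each prototype, scan the GSNO component at its final dilution. Introduce selenite and then thiol from small volumes of stock. Collect full spectra twice a minute for about 30 minutes, or longer if the signal is still falling.
2. Follow A = A334 − A500 to its trough, and watch for product growth in the unadjusted 480 nm trace.
3. Express consumption as 100 × (A_start − A_min)/A_start, noting when the trough occurs. Write "at least" whenever the curve turns upward, because the two processes may overlap. Look for disappearance of the 334 nm band before calling the donor spent.
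4. Compare thiols by fitting A(t) = c + a·exp(−bt) to the falling portion alone. Expect a smaller b with glutathione.
5. Try 0.5–3 µM selenite as well. With cysteine, this may consume most of the donor while giving a cleaner trace.
6. Prepare one control without selenite, which should lose little GSNO, and another without GSNO, which shows product absorbance. Avoid subtracting the latter, since the donor may alter product formation.
7. Verify release by Griess assay, allowing for nitrite recovery of perhaps only 70%.

These timings apply to simple buffers, so establish your own in the finished rinse. A single reading becomes acceptable for routine batches only after the curve shows that products do not interfere.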